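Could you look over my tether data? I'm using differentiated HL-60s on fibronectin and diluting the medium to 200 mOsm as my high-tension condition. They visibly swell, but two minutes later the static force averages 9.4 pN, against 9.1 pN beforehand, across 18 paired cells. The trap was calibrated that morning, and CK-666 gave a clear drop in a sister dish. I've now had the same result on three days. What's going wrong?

Most likely nothing is broken, and the cells are absorbing a mild shock. The swelling shows that the medium arrived, and CK-666 shows that you can detect a change. HL-60s have plenty of folded membrane, which can apparently unfold at almost constant tension. Going to 200 mOsm needs at most about 30% more area, well within that reserve, so I'd expect little or no lasting rise. This varies between labs, so check where force starts to climb in your cells.

To catch a brief rise, hold one tether from 30 seconds before the exchange until three minutes after, tracking cell size. Do an isotonic exchange too, since flow drags on the bead. If you see a spike that decays, move your measurements into that window. If the trace is flat, try 150 and then 100 mOsm on about five cells each, keeping any chemoattractant constant and checking that they stay intact. Even 150 may not exhaust the folds. Score blebbing cells separately, because detachment from the cortex lowers tether force.

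The other possibility is that swelling stalls protrusion, removing as much actin-generated tension as it adds. Check whether the fronts collapse, and repeat the shock in CK-666, where a rise would support this. It's also worth plotting your 18 paired differences against starting force and polarity, as opposing responses can average out. Their confidence interval tells you how large a rise you can exclude.

If no tolerable dilution gives a sustained rise, use micropipette aspiration or optogenetically driven protrusion. For now, I wouldn't label 200 mOsm at two minutes as high tension.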